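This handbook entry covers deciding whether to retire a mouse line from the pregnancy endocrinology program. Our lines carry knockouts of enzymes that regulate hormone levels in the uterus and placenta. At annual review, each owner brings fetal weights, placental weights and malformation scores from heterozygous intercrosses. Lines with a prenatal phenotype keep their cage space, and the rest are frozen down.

Owners usually recommend retirement when nulls resemble their littermates, but this can discard a line in which the whole litter is abnormal. Complete these steps first.

1. Schedule wild-type × wild-type matings concurrently with intercrosses, because only the former show an unaffected pregnancy. Match colony, age and parity to limit unrelated differences.
2. Set litter numbers from between-litter variance, because each dam counts once when crosses are compared.
3. Score blind and list wild types separately by parentage, because pooling dilutes the signal.
4. Model cross, genotype, sex and litter size with a random litter effect. Do this for each age, since early deficits can reverse.
5. Report nulls against wild-type littermates, those littermates against offspring of wild-type parents, and the summed difference. This captures both individual and shared effects.
6. Retire the line only if all three confidence intervals exclude effects worth studying. If the wild-type groups differ, check mating times and litter sizes, which can mimic a phenotype.

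Support for this precaution is limited to one gene and strain, so judge each line on its own measurements.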